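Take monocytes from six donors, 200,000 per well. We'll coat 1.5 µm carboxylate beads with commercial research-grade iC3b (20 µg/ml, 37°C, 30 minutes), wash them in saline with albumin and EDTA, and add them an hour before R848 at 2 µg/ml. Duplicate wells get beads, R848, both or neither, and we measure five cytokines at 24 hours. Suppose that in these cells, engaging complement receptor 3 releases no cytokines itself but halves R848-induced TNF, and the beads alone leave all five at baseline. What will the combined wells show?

We expect iC3b adsorbed to the beads to present a multivalent ligand for complement receptor 3, which monocytes express abundantly. Provided we add enough beads to reach most cells, the hour's head start lets them settle and begin engaging the receptor before R848 stimulates the cells, mainly through TLR8.

We might wonder whether a research-grade protein brings endotoxin with it, since that could add TNF and conceal the inhibition. However, the beads are washed after coating, and monocytes respond to very small amounts of endotoxin. With all five cytokines at baseline in the bead-only wells, we have little reason to think enough is present to offset a twofold effect. The EDTA also deserves a brief thought, because the receptor needs divalent cations to bind iC3b, but the little carried over with pelleted beads is outweighed by the calcium and magnesium in the culture medium.

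Absolute TNF output may vary severalfold among our six donors, so we average the duplicates and compare each donor's combined wells with that donor's R848-only wells. The other four cytokines need not follow TNF, and our premise does not tell us how their responses to R848 will change.

At 24 hours, the combined wells should contain roughly half as much TNF as the wells given R848 alone, while remaining well above the untreated and bead-only baselines.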